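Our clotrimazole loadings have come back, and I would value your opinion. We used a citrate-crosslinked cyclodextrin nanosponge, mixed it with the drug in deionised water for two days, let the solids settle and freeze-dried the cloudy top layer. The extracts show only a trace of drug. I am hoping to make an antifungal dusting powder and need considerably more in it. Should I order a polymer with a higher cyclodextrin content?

Such traces are expected when little drug dissolves and loaded particles settle into the discarded layer. Dissolving everything seems more valuable than water's hydrophobic push, so ethanol loading plus filtration could bring about a tenfold increase.

Before ordering, check that your polymer stays solid and non-sticky in absolute ethanol. Stir it at 5 mg/mL in fully dissolved clotrimazole at 10 mg/mL for 48 hours, in darkness at room temperature. Filter, then dry the solid for three days at 25 °C. Generality is uncertain, so assay it beside filtered water and 50% ethanol controls.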